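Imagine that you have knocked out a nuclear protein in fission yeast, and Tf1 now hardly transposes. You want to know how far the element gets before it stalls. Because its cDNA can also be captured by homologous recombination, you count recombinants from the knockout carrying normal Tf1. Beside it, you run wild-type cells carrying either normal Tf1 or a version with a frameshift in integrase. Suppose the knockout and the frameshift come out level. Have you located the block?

It is tempting to answer that the block is at integration. But ask what each cell contains. The frameshift cell has no integrase, and integrase helps recombination just by being there. It may protect the cDNA, although that is unproven. Your knockout still encodes the whole protein.

The fair comparison is with an integrase that is present but cannot catalyze. So you make several active-site mutants, check that they are stable and fail to integrate, and count recombinants per viable cell in parallel liquid cultures. Their average, relative to wild type, is your baseline. Expect about two-thirds, against less than half for the frameshift.

Now divide your knockout's relative recombination by that baseline. You get roughly two-thirds, so a third of the expected signal has gone missing. With a cutoff just beneath the baseline, your knockout fails. Integration may well be impaired, but you must also suspect an earlier step or recombination itself. Your next move is to measure Gag, integrase and mature cDNA.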